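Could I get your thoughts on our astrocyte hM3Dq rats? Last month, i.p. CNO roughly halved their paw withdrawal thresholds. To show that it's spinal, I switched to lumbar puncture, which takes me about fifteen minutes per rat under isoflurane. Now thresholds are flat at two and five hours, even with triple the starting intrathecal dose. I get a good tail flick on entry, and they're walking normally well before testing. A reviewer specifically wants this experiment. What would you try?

I'd suspect dosing under isoflurane first. Touch and movement input during the first minutes of astrocyte activation appears to set the direction of the effect: nociceptive synapses strengthen with it and weaken without it. Hypersensitivity may therefore never develop, even with more CNO and normal walking later, though a direct anesthetic effect is also possible. You could also be missing a brief response, while the tail flick makes misplacement less likely.

I'd work through it in this order:

1. Give your effective i.p. dose several days apart, once awake and once at the start of fifteen minutes of isoflurane with a saline puncture. If only the awake dose works, the procedure is interfering. If neither works, check the CNO stock and receptor expression.
2. Implant lumbar catheters, allow a week for recovery and dose awake, letting the rats move freely at once. Recheck baselines, since catheters can themselves activate glia. Pilot your starting dose in 10 to 20 µL, testing at 30, 60, 90, 120 and 300 minutes.
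3. If thresholds stay flat, check delivery with about 20 µL of 2 percent lidocaine, which should briefly weaken both hindlimbs.
4. If catheters aren't feasible, shorten anesthesia to three to five minutes by preparing everything beforehand and flexing the spine over a tube, then inject at L5 to L6. Even this may block the effect, so first repeat step 1 at that duration.

For the reviewer, include vehicle and control-vector rats, and show that the effective intrathecal dose does nothing systemically. If intrathecal CNO still fails, blocking the awake i.p. response with an intrathecal glial inhibitor, alongside histology showing spinally restricted expression, offers less direct support.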